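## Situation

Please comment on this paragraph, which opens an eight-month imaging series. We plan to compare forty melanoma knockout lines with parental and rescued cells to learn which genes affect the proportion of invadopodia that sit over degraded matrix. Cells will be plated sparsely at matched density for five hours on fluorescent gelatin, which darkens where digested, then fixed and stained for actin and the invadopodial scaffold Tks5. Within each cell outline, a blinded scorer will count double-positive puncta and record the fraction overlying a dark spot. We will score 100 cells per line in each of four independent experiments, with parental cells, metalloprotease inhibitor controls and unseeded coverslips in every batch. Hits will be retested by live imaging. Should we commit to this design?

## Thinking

Let's see whether the gelatin assay is being asked to do anything unusual. It relies on adherent cells making recognisable puncta and digesting a thin film directly beneath them. Melanoma cells are, as far as I know the field, a classic setting for that, and requiring both actin and Tks5 should exclude most endosomes and ordinary adhesions.

My first worry would be that holes are permanent while invadopodia come and go. A fast-moving knockout could leave its holes behind, which would spoil a measure of degraded area beneath each cell. But we start from the puncta that are present and ask whether each has a hole under it, so abandoned holes outside the outline never enter the score. A change in lifetime or movement could still shift the fraction, but that would be a real change in the stated quantity, and the live imaging is there to explain it.

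Could puncta land over someone else's damage, or over a film so digested that everything scores positive? Sparse plating and a five-hour incubation make both unlikely to dominate. Could the dark spots be something other than digestion? Coating defects would appear on the unseeded coverslips, while spots from pulling on the film or from pigment should persist with the metalloprotease inhibitor. A peculiarity of one knockout would then have to survive live imaging, where we can watch the hole form.

Then there is the denominator. A line with fewer invadopodia gives a noisier fraction, and one with none gives no fraction at all, but the scorer is already counting puncta, so we would see that directly. Over eight months, gelatin and staining will drift, yet parental cells in every batch give a contemporary reference. Forty comparisons may produce a chance hit or a clonal oddity, which is what four independent experiments, rescue and retesting are suited to weed out.

None of these objections survives as a reason to change the paragraph. I'm fairly confident that the measurement matches the question you have asked, so yes, let's commit to the design as written.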